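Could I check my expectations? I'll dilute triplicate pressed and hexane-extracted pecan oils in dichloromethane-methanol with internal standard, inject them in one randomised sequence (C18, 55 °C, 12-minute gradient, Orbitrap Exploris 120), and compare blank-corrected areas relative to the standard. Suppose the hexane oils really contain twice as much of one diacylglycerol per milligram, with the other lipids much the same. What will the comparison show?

Your readout is the ion current at a particular accurate mass and retention time, so the first question is what else could supply it. Pecan oil is overwhelmingly triacylglycerol, which can lose a fatty acid in the source to give an ion with exactly the formula of a protonated diacylglycerol minus water. Neither mass resolution nor blank subtraction removes that, and even an oil containing no diacylglycerol would show it. However, those fragments appear at their parents' retention times, and on C18 the triacylglycerols elute well after the diacylglycerols, even in a 12-minute gradient. They would dilute your difference only if you integrated the wrong peak.

The signal could also be hidden by suppression or a saturating electrospray response. To erase a doubling, the response per molecule would have to halve in the hexane oils. With nearly identical matrices and the bulk lipid eluting later, suppression should be similar and largely cancel. Overloading could compress the ratio somewhat, but that is unlikely at a suitable dilution, and one further dilution would confirm it.

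Finally, acyl migration can shift material between the 1,2 and 1,3 isomers, which may separate into neighbouring peaks. This conserves the total, and randomisation spreads any change in the autosampler across both groups. Integrate both peaks consistently if you mean the total for that fatty acid composition.

You should therefore see roughly twice the blank-corrected, standard-normalised area for that diacylglycerol in the hexane oils, a log2 fold change near 1, with the other lipids near a ratio of one. Without a real difference, its ratio would also be near one. Use equal oil masses or correct for them, and quantify the same intact adduct, usually ammonium, at the diacylglycerol's own retention time. Its response factor cancels between oils, so the relative comparison holds without an identical standard.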